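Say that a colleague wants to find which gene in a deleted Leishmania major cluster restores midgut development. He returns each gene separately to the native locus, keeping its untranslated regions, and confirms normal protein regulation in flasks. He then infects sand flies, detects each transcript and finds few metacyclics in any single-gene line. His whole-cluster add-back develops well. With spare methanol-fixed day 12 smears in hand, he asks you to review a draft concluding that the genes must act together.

The whole-cluster rescue ties the defect to this locus, but the claim that the genes must cooperate is premature. It assumes that each single-gene line had its protein in the midgut. An L. major add-back can behave properly in flasks and produce RNA in flies while showing no protein there, so that assumption needs testing.

He should use the spare smears. Permeabilize with 0.2% Triton X-100 in PBS, block, and add primary and fluorescent secondary antibodies. Include wild-type, deletion and intact-cluster smears in the same batch, and record the stages present. Failed controls mean that the assay needs fixing.

Any gene with normal staining and no rescue can be called insufficient alone. Where the usual expressing stage is abundant but dark, a different construct is the first thing to try. Where that stage is rare and nothing stains, the slides cannot tell whether lack of protein halted development or halted development prevented expression. For those genes, he should replace his conclusion with a statement that the constructs did not rescue and sufficiency is undecided.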